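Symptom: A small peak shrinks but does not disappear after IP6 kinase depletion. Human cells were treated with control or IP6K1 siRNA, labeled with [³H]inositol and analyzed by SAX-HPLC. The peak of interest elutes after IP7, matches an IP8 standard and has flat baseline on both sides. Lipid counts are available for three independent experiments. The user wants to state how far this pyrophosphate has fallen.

The natural first move is to integrate the whole peak and compare it with the control, and here that is correct.

Whole-peak integration misleads at the 5PP-IP4 position, between the major IP5 and IP6. An unidentified species can persist there without any IP6K, and a nearby minor IP5 can rise and obscure a decrease. This peak elutes after IP7, far from both, so it needs no correction for them.

Sum the IP8 fractions and subtract the local background. Divide by the lipid counts from the same dish, then divide the depleted sample's value by the control value from the same experiment. The percentage decrease is 100 × (1 − that ratio). Report the mean and spread of the three experiments. If the peak is close to background, count the vials for longer.

Report the remaining signal as IP8. Some is expected, because siRNA rarely removes all of its target and any IP6K2 in the cells continues to supply the precursor, 5-IP7. Confirm the extent of depletion by immunoblot as usual.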